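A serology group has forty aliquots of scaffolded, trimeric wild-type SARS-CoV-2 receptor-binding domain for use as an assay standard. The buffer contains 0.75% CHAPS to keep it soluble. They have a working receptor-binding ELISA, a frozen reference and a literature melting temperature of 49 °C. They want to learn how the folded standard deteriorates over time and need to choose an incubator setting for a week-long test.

The customary choice is 37 °C, which assumes that a detergent-free melting temperature (Tm) roughly carries over to this buffer. It need not.

A melting curve reflects an equilibrium, K = unfolded/folded, with K = 1 at Tm. For two states and constant unfolding enthalpy ΔH, integrating the van 't Hoff equation gives ln K = −(ΔH/R)(1/T − 1/Tm). The unfolded fraction is therefore

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

with temperatures in kelvin and R = 8.314 J/mol/K.

Detergent that preferentially binds unfolded protein increases K and lowers Tm. This probably explains why the trimer's midpoint lies near 37 °C in 0.75% CHAPS. Taking an illustrative ΔH of 300,000 J/mol, f is 50% at 37 °C and about 1% at 25 °C. Hence the hold belongs near 25 °C, or 10–12 °C below Tm.

Preferential binding to folded protein would reverse the shift, and real results go both ways. The group should therefore run tryptophan fluorescence melts from 20 to 95 °C with and without CHAPS, and confirm that their setting precedes the onset of unfolding.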